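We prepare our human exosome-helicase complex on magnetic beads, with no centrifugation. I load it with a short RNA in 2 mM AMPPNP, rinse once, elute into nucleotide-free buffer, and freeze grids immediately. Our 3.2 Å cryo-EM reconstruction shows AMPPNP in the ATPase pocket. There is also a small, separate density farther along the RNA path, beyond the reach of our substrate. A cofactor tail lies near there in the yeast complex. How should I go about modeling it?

Begin with a second AMPPNP. Your elution recipe and the yeast structure both steer you toward protein, but the particles met 2 mM nucleotide while part of their RNA track stood open. A bead rinse, like pelleting, may leave some behind.

1. Write down everything the complex touched, each at its maximum concentration. Estimate the eluate level as C = C_buffer + f × C_assembly, with f being the share of its volume that came from the loading mixture. Even 1% would give 20 μM. Do not argue the ligand away using occupancy = C/(C + Kd), which requires equilibrium and a known Kd.

2. Map the stretch that your short substrate leaves uncovered. Surfaces that normally grip RNA bases and phosphates can also grip a single nucleotide.

3. Use the AMPPNP in the ATPase pocket as a ruler. It is about 0.5 kDa, against some 8 kDa for a small domain with visible secondary structure. Domain-sized density, or any continuity with a chain, would put protein or RNA first.

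4. If the feature is separate and of matching size, dock AMPPNP, regardless of the filled ATPase pocket. The base should lie flat against a stacking partner, with the phosphates near lysine, arginine or magnesium. Compare other additives and ions by refining in one half-map and scoring in the other.

5. Check whether the yeast tail itself is conserved in humans. A similar core says little about its extensions.

6. Inspect related reconstructions at a common resolution. The feature should require both AMPPNP and an uncovered site. Support for this sort of retention is slight, so test it directly by loading one batch of beads without the analog or with a substitute.

7. If the model holds up, call the density consistent with AMPPNP and probably a product of sample preparation, and give the 2 mM loading concentration. Attach no functional meaning to it. If no candidate is convincing, leave the space empty.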